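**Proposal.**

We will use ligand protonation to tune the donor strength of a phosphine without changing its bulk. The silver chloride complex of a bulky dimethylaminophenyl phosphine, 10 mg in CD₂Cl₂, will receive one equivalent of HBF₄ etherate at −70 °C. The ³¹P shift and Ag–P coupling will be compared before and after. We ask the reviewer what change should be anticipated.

**Review.** A before-and-after comparison assumes that the same bond exists at both ends. That is doubtful when the bond is labile and one partner can precipitate, since removal of the solid favours further cleavage and exposes a second base to the acid.

Here AgCl can separate and phosphorus can take the proton. Triflic acid produces that outcome even in the cold, and HBF₄, although untested, probably will too. I anticipate no Ag–P coupling at all, and a shift change that would be credited to electronic tuning when it really reports phosphonium formation.

The authors should use HCl, whose anion apparently retains silver by forming an ammonium/P–AgCl₂⁻ zwitterion. Add one equivalent of the 4 M dioxane solution (0.25 µL per µmol) in a dry ice bath and transfer cold. Begin proton-decoupled acquisition at −70 °C, then warm to −60 and at most −50 °C, where the doublet resolves just short of decomposition. Expect the coupling to fall from roughly 650 to 485 Hz, depending on the ligand. The aim also needs rewording, because that change would reflect added chloride at silver as well as protonation at nitrogen.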